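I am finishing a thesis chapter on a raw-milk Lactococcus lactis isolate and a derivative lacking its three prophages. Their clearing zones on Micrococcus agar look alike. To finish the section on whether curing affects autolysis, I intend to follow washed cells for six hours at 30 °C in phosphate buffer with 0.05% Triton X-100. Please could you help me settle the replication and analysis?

Neither your agar test nor your planned run is well placed to detect a membrane-related change. Clearing zones reflect hydrolases acting on dead cells, and Triton would permeabilize both of your strains. Build the section around plain buffer at 37 °C, since at 30 °C untreated cells may hardly lyse.

Take at least three separately grown cultures per strain at OD600 0.6. After one wash, bring them to 0.7 in 50 mM potassium phosphate, pH 7.0. Split each four ways, pairing zero or 0.05% Triton with 30 °C or 37 °C, on one plate per temperature. Record OD600 every 15 minutes, going beyond six hours if needed. Plot 100 × (1 − OD at each time/OD at the start) from blanked values, and look within each condition for separation beyond culture variation. Then do an independent repeat.

Given your matching zones, separation only without Triton would suggest membrane involvement. Present that as a hypothesis, because the supporting evidence covers just one strain background. Partly cured strains, followed by prophage restoration, would help you identify the responsible element.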